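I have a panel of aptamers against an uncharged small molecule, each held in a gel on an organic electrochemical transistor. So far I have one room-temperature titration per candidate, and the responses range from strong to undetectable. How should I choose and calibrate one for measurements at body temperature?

Choose from titrations at several controlled temperatures between 18 and 37 °C, including 37 °C in your working medium. With an uncharged target, the transistor detects the aptamer changing shape. Temperature alters the unbound fold, so the signal can vanish or flip while binding continues, and a fresh baseline won't repair that. Retest the undetectable candidates too. Pick one that responds reproducibly around 37 °C, in either direction. Fit its signed output change against concentration there, S = Smax·c/(K + c), and use only those parameters for your samples.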